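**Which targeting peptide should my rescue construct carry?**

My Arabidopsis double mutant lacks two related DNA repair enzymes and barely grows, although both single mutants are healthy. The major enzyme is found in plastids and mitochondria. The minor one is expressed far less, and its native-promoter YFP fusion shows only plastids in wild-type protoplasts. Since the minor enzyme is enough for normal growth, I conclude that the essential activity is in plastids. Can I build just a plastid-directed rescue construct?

**Best answer:** Your minor enzyme was imaged only in cells that still contain its abundant, dual-targeted paralog. A scarce protein can be undetectable in one compartment under those conditions, even at high laser power. It might therefore support growth from mitochondria too, which would undermine your design.

Before cloning, transfect the same native-promoter fusion into wild type and the major enzyme's verified single knockout in parallel. As a second test, put a UBIQUITIN10-driven version into wild type. After about 24 hours, compare single optical sections at matched settings, exposing for stained mitochondria. Use the tagged major enzyme as a positive control and dye-only cells of each genotype for background.

Mitochondrial signal in both tests supports dual targeting, whereas signal only after overexpression could be mistargeting. If targeting is supported, build plastid-only and mitochondria-only constructs and test them separately and together. Rescue will then address where activity is needed. Evidence for this background effect is still thin, so confirm any new signal in a second knockout allele.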